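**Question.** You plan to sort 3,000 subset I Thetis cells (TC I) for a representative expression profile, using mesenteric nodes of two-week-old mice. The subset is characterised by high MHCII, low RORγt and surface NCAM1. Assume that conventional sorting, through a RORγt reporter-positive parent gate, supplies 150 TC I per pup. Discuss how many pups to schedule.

**Model answer.** The assumed yield depends on a threshold for something that the wanted cells possess only weakly. Such thresholds both shrink a sample and skew it towards its most conspicuous members. Scoring mammary progenitors by visible organoids, for example, overlooks those whose clones stay small.

Here, reporter fluorescence decides which cells are visible. Simple division gives 20 pups, but that schedule would waste many TC I and produce a profile overstating their RORγt expression.

About 40–50% of TC I in these nodes are reporter-negative at two weeks. Breeding RORγt fate-mapping mice is no solution, since most of those cells remain unmarked. The sort should instead collect live, single, CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, with or without reporter signal. If 150 cells represent 50–60% of the population, each pup should provide 250–300 at equal recovery. Schedule about 12 pups, and record reporter intensity without using it to select cells.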